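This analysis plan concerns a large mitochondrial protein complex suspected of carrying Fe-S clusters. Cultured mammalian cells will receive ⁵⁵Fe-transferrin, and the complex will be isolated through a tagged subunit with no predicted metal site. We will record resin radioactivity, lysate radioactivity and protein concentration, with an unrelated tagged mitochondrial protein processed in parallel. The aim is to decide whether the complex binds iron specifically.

The primary contrast will be mock depletion versus depletion of all predicted cluster-ligating subunits, which should spare iron regulation. Specificity requires resin counts per input protein to exceed the unrelated control and decline toward it upon depletion. Lysate ⁵⁵Fe per milligram must match, and blots will track assembly.

ISCU2 depletion will not decide the question, because the resulting mitochondrial iron overload may increase recovered radioactivity even for a true cluster carrier. As this effect is lightly documented and not seen everywhere, a pilot will measure lysate and control-resin iron after ISCU2 depletion.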